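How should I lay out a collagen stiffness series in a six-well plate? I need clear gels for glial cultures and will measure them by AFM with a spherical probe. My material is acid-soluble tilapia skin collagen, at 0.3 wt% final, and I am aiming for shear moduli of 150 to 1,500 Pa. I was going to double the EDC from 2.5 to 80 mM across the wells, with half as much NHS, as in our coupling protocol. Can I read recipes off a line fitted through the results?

That line would give you misleading recipes. Three of your six wells would contain 10 mM EDC or less, too little to count on a stable gel, and at an NHS:EDC ratio of 0.5 stiffness loses its linear dependence on dose. Both problems belong to the material, so they remain whichever instrument you use.

The most important change is to lower the molar ratio to 0.1. Don't drop NHS altogether, or you will reach only about a third of your upper target.

1. Assign five wells to final EDC concentrations of 22, 37, 53, 77 and 100 mM, with 2.2, 3.7, 5.3, 7.7 and 10 mM NHS. Stiffness should increase steadily over roughly your range. Further EDC only brings it to a plateau.
2. Make up the reagents in water with NaCl, matching salt across wells. Leave the collagen in HCl at pH 3. Neutralizing buffer would encourage fibrils and haze.
3. Cool everything on ice, mix, and give each tube about 20 shakes. Centrifuge at 4 °C and 1,000 rpm for one minute, then put it back on ice.
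4. Dispense 2 mL per well straight away, since these wells are about 35 mm across. Let the plate stand at 25 °C overnight.
5. Wash with six changes of PBS lasting 40 minutes apiece. Look for transparent gels around 1.5 mm thick. Thinning or erratic readings point to insufficient crosslinker.
6. After 24 hours, indent several spots per gel under PBS at 37 °C, and repeat with independently mixed plates. A Hertz fit gives Young's modulus E, so estimate shear modulus as E/3, assuming an incompressible gel.
7. Interpolate between neighboring doses, because the curve is shallower above about 50 mM.

The expected range is based on rheometry of one laboratory's collagen, and indentation may not match it exactly. Check companion gels at 22, 50 and 100 mM on a parallel-plate rheometer, and recalibrate whenever the lot, salt or pH changes.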